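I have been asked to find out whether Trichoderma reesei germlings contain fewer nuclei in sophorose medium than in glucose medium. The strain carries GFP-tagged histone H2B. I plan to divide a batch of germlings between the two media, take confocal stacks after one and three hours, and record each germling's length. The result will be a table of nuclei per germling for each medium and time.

Sophorose and GFP in this fungus remind me of XYR1. Over the first to third hour of induction, its GFP fusion loses full-length signal on blots of non-denaturing extracts and gains GFP-sized fragments, although the nuclei are said to shine strongly. If I were claiming how much of a tagged factor was present, I would want an anti-GFP blot from each imaging time, with denaturing lysis to check any fragmentation.

But my table contains only counts. The histone is there to show me where each nucleus is, and a nucleus counts as one whether all or only some of its GFP is still attached to histone. I am not turning brightness into an amount of protein, so a blot could not change an entry.

What I do need is to see every nucleus separately. I will set the stacks to span the whole germling, space the slices closely enough to resolve neighbours, and use one rule for scoring dividing nuclei in both media. I will count straight from the images, as planned.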